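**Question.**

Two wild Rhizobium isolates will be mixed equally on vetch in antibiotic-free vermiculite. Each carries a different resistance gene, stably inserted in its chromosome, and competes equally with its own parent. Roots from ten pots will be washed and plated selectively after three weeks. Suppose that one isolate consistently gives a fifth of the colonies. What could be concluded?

**Model answer.** Labels are being read after prolonged unselected growth, when cells relieved of a burden can displace the rest. HIV reporter copies dwindle in dividing T cells, for example, probably because cells expressing them are outgrown. Among wild rhizobia, some isolates shed even plasmids stabilised by RK2 par genes, and so look falsely weak on selective plates.

That error needs a label that daughter cells can fail to inherit. These genes are copied with the chromosome, and neither handicaps its host. Take the counts as they stand, and divide the final ratio, 1:4, by the initial 1:1. The isolate is the poorer root coloniser here, with a competitive index of 0.25.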